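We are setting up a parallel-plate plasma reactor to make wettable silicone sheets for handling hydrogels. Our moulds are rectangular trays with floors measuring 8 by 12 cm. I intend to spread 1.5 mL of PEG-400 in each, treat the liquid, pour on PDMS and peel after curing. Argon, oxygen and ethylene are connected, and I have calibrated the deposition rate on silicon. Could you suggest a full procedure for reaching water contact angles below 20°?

Change the amount of PEG first. Your 1.5 mL over 96 cm² would be about 160 μm deep, and you need 20–30 μm. Plasma forms a wrinkled skin whose troughs extend some 20–50 μm downward. In a shallow layer they can probably stand on the tray and bear the silicone. Much past 50 μm, expect a broken skin and a hydrophobic sheet.

1. Activate the empty tray with Ar/O2 plasma so the liquid will spread, and record its weight.
2. Flood the floor with about 9.6 g of PEG.
3. Prop the tray with its opening facing downward at about 35° and let it drain under vacuum, which also removes dissolved gas. Try 60 minutes initially.
4. Weigh it again. Depth in micrometres is 10,000 × m/(1.123 × 96), where m is the retained PEG in grams. Adjust the draining time until m is about 0.21–0.32 g. Liquid on the walls makes the calculated depth too high.
5. Treat with argon, deposit about 200 nm of ethylene plasma polymer, and treat with argon again. Ar/O2 alone leaves a patchy surface even at the correct depth.
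6. Look for a closed, matte skin. If it is clear or cloudy only in places, drain the next tray longer.
7. Cast, cure, peel and rinse. Measure contact angles at the centre, edges and corners, and check for PEG infrared bands near 2860 and 3100–3650 cm⁻¹. If you get about 115°, revisit depth before adjusting the reactor.

Strong wetting should last at least a week, but expect angles to drift to 50–70° over months.

The depth limit rests on narrow evidence, and contact with the floor is inferred rather than observed. Confirm the range in your equipment with a few trays drained to different weights, starting below half the skin's peak-to-valley wrinkle height.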